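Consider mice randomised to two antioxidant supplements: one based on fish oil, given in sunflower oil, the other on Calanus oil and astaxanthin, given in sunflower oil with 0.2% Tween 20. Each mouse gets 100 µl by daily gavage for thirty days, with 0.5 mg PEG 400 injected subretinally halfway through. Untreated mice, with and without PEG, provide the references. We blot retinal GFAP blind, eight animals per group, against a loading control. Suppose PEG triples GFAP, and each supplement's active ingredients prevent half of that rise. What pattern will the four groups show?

Let's set untreated mice without PEG at 1, so PEG alone sits at 3. The rise is 2 units, and preventing half of it leaves each supplement group at 2. Now we ask whether anything besides the active ingredients moves those last two bars.

Neither reference group gets gavage or sunflower oil, so could the vehicle mimic protection? We're giving roughly 90 mg of oil a day, mostly linoleic and oleic acids, with perhaps 0.05 mg of vitamin E. Chow already supplies these in comparable or larger amounts. To blur our pattern, the oil or the handling would need to shift GFAP by something like half a unit, a quarter of the response to a direct subretinal injury. That seems unlikely, although we'd need a vehicle group to formally assign all the protection to the actives.

Could Tween 20 separate the supplements? At 0.2% of 100 µl, we have about 0.2 mg daily, roughly 8 mg/kg. That is a small oral dose of a surfactant largely hydrolysed in the gut, so a direct retinal effect is implausible. Any help with absorption is already counted in the protection we've assumed.

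So we expect normalised GFAP of about 1 without PEG, 3 with PEG alone, and 2 with either supplement. Both supplement groups will sit about a third below PEG alone, still twice baseline, and similar to each other.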